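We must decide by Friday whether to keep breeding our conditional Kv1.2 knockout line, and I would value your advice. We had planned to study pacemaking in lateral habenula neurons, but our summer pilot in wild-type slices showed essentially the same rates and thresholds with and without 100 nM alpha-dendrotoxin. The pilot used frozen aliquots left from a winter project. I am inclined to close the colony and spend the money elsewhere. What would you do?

Unchanged traces arise when channels contribute little, block fails, or effects are masked. Even properly frozen dendrotoxin may lose strength within weeks, so keep the colony for now.

Your stock exceeded the tentative four-week limit. Check on the same rig that it increases spontaneous inhibitory currents in Purkinje cells, or rerun the pilot with fresh toxin.

Compare spikes with interspike voltage returned to baseline by current injection, since depolarization can disguise a threshold decrease of only 1.5 to 4 mV. Reconsider closing only if verified toxin and narrow confidence intervals exclude a worthwhile effect.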